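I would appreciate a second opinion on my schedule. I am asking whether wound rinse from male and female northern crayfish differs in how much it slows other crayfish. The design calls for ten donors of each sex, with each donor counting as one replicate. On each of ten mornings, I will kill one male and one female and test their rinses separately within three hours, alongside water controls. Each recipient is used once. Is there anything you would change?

Keep your schedule. Daily killing is wasteful when donors merely supply a standard stimulus, because it adds animals and lets that stimulus change with the date. The remedy then is to freeze portions of a three-donor pool and dilute them after thawing. Findings on freezing are inconsistent across labs, so anyone doing that should check thawed cue against water.

Your donors, however, are the replicates. You need twenty however the rinse is stored, and pooling would erase the individual variation against which you must judge a sex difference. Both sexes also appear every morning, so day is not confounded with your comparison.

Collect 100 mL per donor, filter each rinse separately and dilute them all equally. Pilot the dose, since a saturating one could hide a difference. Try between a hundredfold and a thousandfold dilution at 20 mL per 10 L, although a graded response there is unconfirmed. Assign recipients randomly, score time moving as (after − before)/before, and average the scores for each donor. Then compare the sexes with day as a block.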